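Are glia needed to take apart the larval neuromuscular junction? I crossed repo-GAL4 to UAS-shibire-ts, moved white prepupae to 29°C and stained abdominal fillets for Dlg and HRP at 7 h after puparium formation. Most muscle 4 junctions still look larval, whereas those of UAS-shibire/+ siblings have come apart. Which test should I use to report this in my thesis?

Best answer: repo-GAL4 can stall postsynaptic dismantling without any shibire, at roughly half to two-thirds of junctions under your conditions. Your siblings lack the driver, so no test against them separates that background from a glial requirement. Cross repo-GAL4 to your background strain now, alongside repeats of both existing genotypes. Report the experimental proportion arrested minus the higher control proportion, with a confidence interval that treats animals as the units. Most of your effect could disappear. Evidence for this baseline is limited, so measure yours, and backcross or change drivers if it is high.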